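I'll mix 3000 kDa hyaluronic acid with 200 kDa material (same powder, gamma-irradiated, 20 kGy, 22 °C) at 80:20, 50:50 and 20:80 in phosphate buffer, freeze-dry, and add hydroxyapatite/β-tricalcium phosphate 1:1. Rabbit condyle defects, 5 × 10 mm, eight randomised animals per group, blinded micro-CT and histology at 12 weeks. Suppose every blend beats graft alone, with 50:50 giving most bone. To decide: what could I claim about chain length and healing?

The blends share a source powder, buffer, drying process and mineral fraction, so the intended variable is the proportion of long to short chains.

Could irradiation make the short material chemically different enough to explain the ranking? Going from 3000 to 200 kDa takes roughly 14 breaks in a chain of about 7,500 disaccharides, or one per 500. Radical cleavage can leave oxidised ends and some altered sugars, but even several side reactions per break would leave around 99% of the units unchanged. Those sparse changes would need unusually potent effects on bone to rival a fifteenfold drop in length, which strongly changes viscosity, clearance and receptor clustering. Chain length is the reasonable explanation.

Every blend beating graft alone would show that adding hyaluronic acid improves bone formation in this model. The evidence about length comes from comparisons among blends. With eight animals each, I need 50:50 to exceed the other two beyond animal-to-animal variation, allowing for multiple comparisons. A middle peak would fit long chains providing a persistent matrix while shorter ones clear sooner and ease cell entry, though the experiment does not test that mechanism.

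If those differences hold, I can claim that the molecular weight mix of hyaluronic acid influences healing, and that equal parts 3000 and 200 kDa gave the most bone of the three blends tested in rabbit condyle defects at 12 weeks.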